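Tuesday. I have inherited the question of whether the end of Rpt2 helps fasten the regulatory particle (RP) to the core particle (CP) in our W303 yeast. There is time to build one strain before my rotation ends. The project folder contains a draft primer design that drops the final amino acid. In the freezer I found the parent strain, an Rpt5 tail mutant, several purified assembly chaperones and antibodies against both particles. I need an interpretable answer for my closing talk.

What would I learn if that draft allele did nothing? Very little. Losing one residue makes Rpt3 and Rpt5 mutants vulnerable to the chaperone Nas6, which dissociates weakened proteasomes, but Rpt2 responds only when its entire HbYX motif is gone. Perhaps the remaining tyrosine still touches the pocket, although that is untested. So I will redesign the primers to remove all three residues. The strain will be viable and have enough 26S, which leaves me no reason to favor the gentler edit.

I also need a challenge, since a loosened particle can stay assembled when left alone.

First, I will confirm the allele and make mutant and parental extracts in 1 mM ATP and 5 mM magnesium chloride. I must not use ATPγS here, as it would hide nearly all of the effect.

Second, I will treat aliquots with 0, 0.1 and 1 µM Nas6. Rpt2 should respond less than Rpt5, so I may need to go toward 10 µM, which wild type tolerates.

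Third, I will blot native gels for RP and CP. Against each strain's untreated aliquot, I want to see doubly capped particles fall and free RP rise. A peptidase overlay alone could confuse poor gate opening with disassembly.

The freezer's Rpt5 mutant is my positive control. Rpn14 will be my negative control protein, because Hsm3 would break up even wild type. A separate aliquot preincubated with ATPγS should be protected. For a check in cells, I will overexpress Nas6 and score growth at high temperature. If 26S is unexpectedly scarce, I can try deleting NAS6, which restores it in Rpt3 docking mutants.

In the talk, I can say that sensitivity means a weaker interface. These qualitative gels will not give an affinity or distinguish prying from trapping of released RP, and resistance would not prove normal docking.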